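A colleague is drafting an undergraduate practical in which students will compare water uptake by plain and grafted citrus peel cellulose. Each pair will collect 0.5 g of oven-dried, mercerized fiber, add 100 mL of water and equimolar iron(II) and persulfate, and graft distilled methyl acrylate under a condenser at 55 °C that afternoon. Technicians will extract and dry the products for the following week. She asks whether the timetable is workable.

The timetable needs one more day at the front. Fiber handed out dry will gain only about 2% in mass, so students would be comparing two nearly identical materials. Stirring it in water for 24 h beforehand brings the gain above 80%.

There is no need to add nitrogen lines or trim the iron, because neither improves grafting of soaked fiber in her setup. Have the technicians start each portion stirring slowly in its 100 mL at room temperature the previous afternoon, and hand the students those suspensions to graft.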